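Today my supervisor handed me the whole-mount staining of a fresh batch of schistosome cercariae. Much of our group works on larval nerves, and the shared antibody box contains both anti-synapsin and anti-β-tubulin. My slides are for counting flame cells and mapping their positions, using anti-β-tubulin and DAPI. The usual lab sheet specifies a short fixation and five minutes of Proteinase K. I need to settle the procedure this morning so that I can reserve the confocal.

Is there any reason to depart from the sheet? Digestion causes trouble when the target is neural. It impairs synapsin staining and often abolishes tubulin labeling of nerves, which is why synapsin work needs a 2-hour fix and SDS without enzyme. But I am counting flame cells. Their cilia stay bright after digestion, and losing the nerve signal makes them easier to pick out. The usual procedure suits this job, so I will follow it.

1. I will mix the suspension vigorously with the same volume of 8% formaldehyde in artificial pond water and fix for 20–25 minutes.
2. I will rinse with PBSTx (PBS plus 0.3% Triton X-100), letting the animals settle or spinning them for a few seconds between changes.
3. Digestion will last 5 minutes, in PBSTx containing 2 µg/mL Proteinase K and 0.5% SDS.
4. I will post-fix in 4% formaldehyde for 10 minutes and rinse again with PBSTx.
5. Blocking will take about 2 hours, in PBSTx supplemented with 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
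6. The anti-β-tubulin will go on tonight and stay overnight at 4 °C.
7. Tomorrow I will wash for upwards of 2 hours, then leave the animals in fluorescent secondary at 1:400–1:500 overnight at 4 °C.
8. The following morning I will wash, add DAPI and mount.

At the microscope I will collect stacks through the full depth of intact animals, so that overlapping flame cells can be distinguished, and record each position against the outline given by the nuclei. Bright flame cells are a fair sign of success here because they are the very structures I am measuring. Faint or absent nerves will need no troubleshooting. I can book the confocal for the afternoon of the day after tomorrow.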